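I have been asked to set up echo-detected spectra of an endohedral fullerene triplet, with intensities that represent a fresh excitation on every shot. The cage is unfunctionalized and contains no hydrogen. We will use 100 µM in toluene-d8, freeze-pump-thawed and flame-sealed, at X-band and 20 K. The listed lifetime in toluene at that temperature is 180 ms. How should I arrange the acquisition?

Oxygen is the obvious worry with a triplet, but degassing and sealing take care of that. What gives me pause is that I would be carrying a very slow decay from one environment into another. Independent loss routes add their rates, so a route too feeble to notice in a short-lived state can be a large share of the total in a long-lived one.

My total is only 5.6 s⁻¹, and something like 1 s⁻¹ of it can depend on the solvent, probably because C–H vibrations accept energy better than C–D vibrations. Timing the laser from 180 ms would leave more old triplets than I intended. At 2 Hz I would calculate 6% survival and get about 12%.

Deuterating the glass alone can lengthen this lifetime by about a third, even with no hydrogen on the cage. I will provisionally assume 240 ms and start at 0.8 Hz, which keeps survival below 1%. Before collecting spectra, I will slow to 0.4 Hz and follow the echo for 1.5 s after the flash. The slow absorptive tail gives the lifetime, provided the initial polarization relaxes much faster. Then I will reset the rate and confirm that halving it leaves the signal per shot unchanged.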